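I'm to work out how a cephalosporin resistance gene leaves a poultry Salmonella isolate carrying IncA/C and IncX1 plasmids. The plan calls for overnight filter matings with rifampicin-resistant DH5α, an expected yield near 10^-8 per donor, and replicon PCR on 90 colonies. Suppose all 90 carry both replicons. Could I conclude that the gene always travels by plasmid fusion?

I would be selecting a very rare event and viewing every example through one host. At such frequencies, selection can recover assorted rearrangements, and the host may determine which ones appear. Nobody knows why, and other labs' results are mixed, so I'd have to test this with our donor.

Here, unanimity would describe only what DH5α yields. Another strain might mostly yield IncX1 with the gene transposed onto it, and I would have dismissed a real route. Besides, two PCR bands don't put two replicons on one molecule.

I'll divide the 90 colonies among counterselectable DH5α, HB101 and E. coli C, mating each of four independent donor cultures with all three. I'll type for the gene and both replicons, compare long reads with the donor's, and report each recipient separately. Then I'll transform each kind of product into one plasmid-free host and mate it again, into a common recipient and its original one. A large jump in frequency would suggest that a rare rearrangement limited the first round, with efficient conjugation following.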